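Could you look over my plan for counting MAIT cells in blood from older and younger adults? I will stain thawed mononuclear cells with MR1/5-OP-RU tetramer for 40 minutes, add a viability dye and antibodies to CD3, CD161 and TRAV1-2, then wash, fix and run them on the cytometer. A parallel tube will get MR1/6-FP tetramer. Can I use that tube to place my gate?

A hurried count that ignored that tube could mistake nonspecific staining for MAIT cells, so yes, use it. The concern with MR1/6-FP involves activation cultures, where high doses given to dendritic cells can elicit IFN-γ, on qualitative evidence from just one clone. You are staining briefly, fixing and measuring binding, so that concern doesn't apply.

Match the two tetramers for concentration and fluorochrome. Select live, single CD3+ lymphocytes, set the boundary above the MR1/6-FP staining, and apply it to the agonist tube. Report tetramer-positive, TRAV1-2+, CD161-high cells as a percentage of T cells.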